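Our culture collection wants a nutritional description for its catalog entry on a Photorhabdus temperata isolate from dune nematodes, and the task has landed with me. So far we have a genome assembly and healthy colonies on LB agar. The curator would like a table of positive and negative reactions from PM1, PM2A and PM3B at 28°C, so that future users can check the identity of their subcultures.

The natural first move is to use IF-0a, as for our other Gram-negative accessions, and add nutrients if the color is poor. That could fill the catalog with false negatives. The fluid reportedly inhibits growth and respiration in Photorhabdus, and by varying only supplements I could mistake inhibition for a nutritional need.

The evidence covers only P. luminescens and P. asymbiotica, so I must check this species. I will compare IF-0a with ammonium-free M9, matching cells and dye and putting mannose and Casamino Acids in both. My M9 will contain 12.5 mM disodium phosphate, 22 mM monopotassium phosphate, 8.5 mM sodium chloride, 2 mM magnesium sulfate and 0.1 mM calcium chloride, at pH 6.8.

If IF-0a gives less color, the fluid is implicated, and I will run triplicates in M9 with 1× Dye Mix A. Carbon plates get 0.05% Casamino Acids, because the tested relatives could not use inorganic nitrogen. PM3B gets only 20 mM mannose, with glutamate replacing ammonia as my positive control. The entry must state the fluid so that others can reproduce it.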